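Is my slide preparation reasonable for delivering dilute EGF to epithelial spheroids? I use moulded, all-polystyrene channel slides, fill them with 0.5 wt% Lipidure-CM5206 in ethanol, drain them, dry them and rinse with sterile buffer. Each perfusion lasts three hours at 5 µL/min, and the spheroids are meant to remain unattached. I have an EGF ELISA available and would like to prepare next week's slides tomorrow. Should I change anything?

Keep your recipe. Ethanol coating is a concern on PDMS, where it can leave walls nearly as adsorbent as untreated ones. There, 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform gives durable blocking, probably by swelling the rubber and trapping the chains.

Your slides are polystyrene, for which ethanol is the usual coating solvent, and chloroform would attack them. Go ahead with filling, draining, drying thoroughly and rinsing as planned. As with any dilute growth factor, use your ELISA on an inlet and an outlet sample to confirm delivery.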